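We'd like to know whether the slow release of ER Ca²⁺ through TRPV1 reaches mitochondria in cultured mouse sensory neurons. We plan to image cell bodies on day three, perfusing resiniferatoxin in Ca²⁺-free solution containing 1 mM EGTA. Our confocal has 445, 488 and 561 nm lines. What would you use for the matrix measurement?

People will ask about the abundant TRPV1 on the neuronal surface, but your solution leaves it essentially no Ca²⁺ to admit.

What remains is a weak supply facing active recovery. Wherever those two nearly cancel, the net change can be smaller than a working probe can resolve. With SERCA doing the recovering, your mitochondria could take up a little Ca²⁺ and still be scored as unresponsive.

I can only suspect this in neurons, but in H9c2 cells 4mtD3cpv overlooks the leak despite reporting ATP responses. Choose mito-R-GECO1, which reveals it there, probably owing partly to its higher affinity. Excite at 561 nm every 5 seconds, with vehicle and matrix pH controls. Work upward in dose while following ER release, and be prepared to reach 10 µM despite resiniferatoxin's reputation for potency. Record from before the drug arrives through the next few minutes, since the H9c2 response has changed from a rise to a fall by 30 minutes.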